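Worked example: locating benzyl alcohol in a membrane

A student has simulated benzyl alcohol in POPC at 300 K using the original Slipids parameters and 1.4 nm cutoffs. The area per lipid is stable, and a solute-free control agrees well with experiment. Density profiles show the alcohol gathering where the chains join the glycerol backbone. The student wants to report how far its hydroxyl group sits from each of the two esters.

Subtract each ester's mean distance from the bilayer center from that of the hydroxyl, average over leaflets, and estimate uncertainty from time blocks. This ordinary calculation becomes unreliable with the 2020 Slipids update, which degrades upper sn-1 order and erases the depth difference between the esters while leaving the area unchanged. Here, however, the bilayer was built with the original parameters, which reproduce sn-1 order well and keep that ester deeper. The esters are suitable landmarks, so the student can calculate both distances from the existing trajectory.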